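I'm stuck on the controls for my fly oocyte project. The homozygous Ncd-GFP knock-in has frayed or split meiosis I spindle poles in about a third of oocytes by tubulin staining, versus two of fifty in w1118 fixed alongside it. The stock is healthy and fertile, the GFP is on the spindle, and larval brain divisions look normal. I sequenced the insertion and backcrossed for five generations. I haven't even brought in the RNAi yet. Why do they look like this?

Most likely the GFP tag partly impairs Ncd. Oocytes have no centrosomes and rely heavily on Ncd to focus their spindle poles, so frayed or split poles are just what a weak ncd allele would give. Larval brain cells have centrosomes and tolerate its loss much better. A fusion can also bind the spindle and support fertility without being fully functional, either because GFP hinders it or because there is less protein.

The next possibility is a linked mutation, which five backcrosses could easily leave in place. Less likely is a staging difference, since spindles that are still assembling have untidy poles. Match female age, yeast feeding and holding conditions, and compare only mature stage 14 oocytes.

The quickest useful test is to stain w1118, knock-in heterozygotes, homozygotes, the knock-in over an ncd null or deficiency, and that null over wild type. Score about 50 oocytes each, blind, across two or three preparations. If the knock-in over the null is as bad as the homozygote or worse, while the null heterozygote is near normal, the ncd allele is at fault. If only homozygotes are affected, suspect a linked recessive and check an independent insertion. Rescue with an untagged genomic ncd transgene would confirm loss of function, and an ovary western with anti-Ncd will show whether levels are low.

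If it is the tag, rebuild with monomeric GFP and a longer flexible linker, or switch ends. The motor domain is C-terminal, so the N terminus is usually the better choice. You may not need to rebuild, though: if heterozygotes look normal, one copy is often enough for imaging.

Hold off on RNAi in the homozygote, because you could mistake a genetic interaction with weakened Ncd for the knockdown's own phenotype. Score pole defects with untagged Ncd, using the same driver with a control hairpin, and keep the heterozygous knock-in for localisation.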